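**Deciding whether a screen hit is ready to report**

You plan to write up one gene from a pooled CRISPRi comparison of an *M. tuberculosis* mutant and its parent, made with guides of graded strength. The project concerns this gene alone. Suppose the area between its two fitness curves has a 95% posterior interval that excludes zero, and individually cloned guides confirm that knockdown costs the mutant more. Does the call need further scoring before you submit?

No further scoring is needed. The weakness of area in these screens is that it can leave genes out. Some genes that are highly sensitive in the parent, and more sensitive still in the mutant, give flat, poorly fitted curves and can go uncalled. When the aim is to find candidates across the library, the default is therefore to compare fitted fitness at zero predicted guide strength as well, and to accept genes called by either score.

Your only gene of interest has already passed the area test. Merging a second hit list with the first can add genes but cannot take one away, so no result at zero strength would change this call. A gene does not have to pass both tests, and many area hits do not. The individual guides also give you experimental support that does not rely on the pooled curve fit.

Report the area difference with its interval, show the individual-guide results beside it, and submit with the call as it stands.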